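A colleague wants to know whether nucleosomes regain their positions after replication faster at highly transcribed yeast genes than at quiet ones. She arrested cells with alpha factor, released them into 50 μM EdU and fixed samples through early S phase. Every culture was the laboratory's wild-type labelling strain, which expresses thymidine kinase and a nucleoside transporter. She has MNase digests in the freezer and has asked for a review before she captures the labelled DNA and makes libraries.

She should go ahead. EdU becomes a concern when a strain such as cac1Δ is released into it, because a dose that suits wild type can activate the mutant's checkpoint and badly impede S phase. That comparison calls for density labelling of both strains. Here, both gene classes sit in the same wild-type cells, at a dose those cells tolerate. Switching would give her roughly a third of the enrichment and lose the youngest DNA.

The usual procedure applies.

1. Reverse the crosslinks and purify the DNA, keeping mononucleosome and dinucleosome fragments. Reserve part of each digest as input.
2. Attach biotin azide to the EdU by click chemistry, capture the DNA on streptavidin beads and wash thoroughly.
3. Prepare paired-end libraries from the captured DNA and its matching input, then sequence and map them.
4. Confirm that the earliest captured reads peak at origins and that later reads spread outward.
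5. Estimate each sample's DNA age, since origins do not fire at the same instant in every cell. Find the one-sided distance from isolated origins that contains half the reads, and divide by a fork speed of about 1.6 kb/min.
6. Align fragment midpoints at promoters, separately for active and quiet genes. Compare each class's nascent peaks with its own input, because the classes also differ in mature chromatin. Choose genes at similar distances from origins so that their DNA is of similar age.
7. Confirm any apparent change in spacing using dinucleosome lengths.

Her earliest samples matter most. Wild-type organization returns with a half-time near two minutes and is largely restored by five. EdU reaches DNA about three minutes old, whereas density separation starts at about five, so the label she chose gives her the better chance of seeing a difference.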